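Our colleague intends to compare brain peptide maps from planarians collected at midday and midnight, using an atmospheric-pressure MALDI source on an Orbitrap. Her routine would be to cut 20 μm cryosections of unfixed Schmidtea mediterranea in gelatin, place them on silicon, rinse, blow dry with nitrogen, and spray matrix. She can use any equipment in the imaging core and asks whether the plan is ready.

Ion images are built spot by spot from the section as drying leaves it, whichever source is used. Nitrogen leaves rinsed, unfixed planarian sections cracked, as does a desiccator. Supercritical CO₂ visibly reduces this, by an amount still unquantified.

She should put rinsed sections into the core's supercritical dryer under 10 ml of neat isopropanol. The cycle is a bone-dry liquid CO₂ fill (90 s slow, 30 s regular), a 4 min purge, 4 min exceeding 1200 psi and 31 °C, gradual release to 550 psi, and venting. With that substitution, she should proceed.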